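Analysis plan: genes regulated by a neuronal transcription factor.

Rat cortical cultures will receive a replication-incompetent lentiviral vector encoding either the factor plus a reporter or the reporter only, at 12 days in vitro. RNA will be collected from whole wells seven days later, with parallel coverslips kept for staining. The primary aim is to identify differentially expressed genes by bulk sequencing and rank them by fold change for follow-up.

Neurons of this age carry a hyaluronan-rich coat that appears to restrict vector access. With vector alone, the neurons left untransduced would pull fold changes toward no effect. Both arms will therefore receive freshly dissolved hyaluronidase, at 30 U/mL final, together with the vector, and no medium change for at least 48 hours. This should widen coverage without detectable extra death. Because supporting evidence is sparse, wells with and without enzyme will be compared for survival, baseline expression and the reporter-positive share of NeuN-positive cells. Altered baseline expression will prompt reducing or omitting the enzyme.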